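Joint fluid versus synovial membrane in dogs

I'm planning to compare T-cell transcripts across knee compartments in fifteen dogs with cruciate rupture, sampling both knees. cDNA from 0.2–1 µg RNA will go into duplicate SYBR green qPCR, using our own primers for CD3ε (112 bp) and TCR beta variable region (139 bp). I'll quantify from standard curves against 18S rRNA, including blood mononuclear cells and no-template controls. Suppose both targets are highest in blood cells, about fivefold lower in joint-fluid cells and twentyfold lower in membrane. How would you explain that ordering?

I read these measurements as T-cell transcript per unit of total RNA, because 18S comes from every cell in the sample. Blood mononuclear cells are rich in T cells. Joint fluid in cruciate disease contains mostly macrophage-like cells and shed lining cells, with fewer lymphocytes. Membrane adds abundant RNA from fibroblasts, vessels and fat. That alone predicts the ordering.

If that explanation proved wrong despite good standard curves and clean no-template controls, where would I look? SYBR green reports any double-stranded product, so homemade primers could amplify another cell's transcript or genomic DNA, neither of which is in a water blank. Unrearranged variable-region DNA is present in non-T cells too. But two unrelated primer pairs would have to produce matching artefacts, both strongest in the sample richest in T cells. I find that unlikely. Background would more plausibly raise the low membrane signal and narrow the gap. Melt curves, product sizes and no-reverse-transcriptase reactions on membrane samples would check it.

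I also consider poorer RNA or inhibitors from viscous fluid and fibrous tissue. Short amplicons and 18S normalisation limit those effects, although imperfectly. They might shift the ratios, but creating this ordering would require fivefold and twentyfold selective losses of both messages, and nothing here suggests that.

I would explain the result by the share of RNA that T cells contribute: highest in blood mononuclear cells, intermediate in joint fluid and lowest in membrane, where resident cells dilute it most. The ratios only approximate T-cell proportions, since RNA content and expression per cell vary. They are fully compatible with T-cell infiltration of the membrane, which could even hold more T cells in total than the fluid.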